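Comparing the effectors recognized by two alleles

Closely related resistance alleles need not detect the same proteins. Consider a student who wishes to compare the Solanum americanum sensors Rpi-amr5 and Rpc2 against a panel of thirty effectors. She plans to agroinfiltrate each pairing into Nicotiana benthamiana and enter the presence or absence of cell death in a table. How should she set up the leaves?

Wild-type leaves would fill her table with false positives, because both sensors activate the resident NRC helpers without an effector. A change of promoter may not prevent this.

She should use nrc2/3/4 knockout plants, delivering the sensor, 35S-driven S. americanum NRC2 and one effector together at an OD600 of 0.2. After three days, patches with only sensor and helper remain healthy, and effector-dependent death is clear. Some recognized effectors may escape detection, so healthy test patches are entered as inconclusive. She should accept hits that fail to kill with an unrelated sensor and the same helper.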